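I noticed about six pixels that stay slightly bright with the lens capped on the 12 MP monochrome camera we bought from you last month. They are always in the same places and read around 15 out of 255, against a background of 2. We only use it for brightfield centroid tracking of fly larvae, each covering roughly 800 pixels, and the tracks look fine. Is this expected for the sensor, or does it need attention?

Yes, this is expected, and the camera needs no attention. These are hot pixels, which have slightly more dark current than their neighbours, and six out of 12 million is a very small number. At only 13 grey levels above background, they will have no meaningful effect on the centroid of an 800-pixel larva in brightfield, so carry on tracking as you are.

They may look brighter with longer exposures, higher gain or a warmer camera, and a few more may appear over the years. If you ever want them gone for a figure, average about 20 capped frames at your usual settings and subtract the result from your image.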